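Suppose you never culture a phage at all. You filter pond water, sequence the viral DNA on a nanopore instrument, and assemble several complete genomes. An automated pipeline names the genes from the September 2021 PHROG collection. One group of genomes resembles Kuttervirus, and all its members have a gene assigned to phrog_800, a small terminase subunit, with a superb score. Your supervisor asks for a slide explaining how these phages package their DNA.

Make that slide straight away, and you will probably put a nucleotide metabolism enzyme into the packaging machinery. The superb score says that the protein belongs to its family. If the family is misnamed, every genome in your pond inherits the same mistake, whichever sequencer you used.

So first, count roles. Is there another small subunit, right beside the large one? Favor that one. Next, search your protein profiles against pdb70, even those that already have names. Look for probability above 80%, E-value below 1e-3, and an alignment covering more than one small domain. Then read the neighbors.

In Kuttervirus, phrog_800 is far from the terminase pair, is followed by genes such as thymidylate synthase, and matches deoxynucleoside kinase structures. If your genomes show this too, override the label with "putative deoxynucleoside kinase", and note the old name, release and reasons. Packaging still has its small subunit, so nothing essential is lost.

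Keep that word "putative", because the evidence is computational and only an enzyme assay would establish the activity. And if structure and neighborhood disagree, say that the function is uncertain.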